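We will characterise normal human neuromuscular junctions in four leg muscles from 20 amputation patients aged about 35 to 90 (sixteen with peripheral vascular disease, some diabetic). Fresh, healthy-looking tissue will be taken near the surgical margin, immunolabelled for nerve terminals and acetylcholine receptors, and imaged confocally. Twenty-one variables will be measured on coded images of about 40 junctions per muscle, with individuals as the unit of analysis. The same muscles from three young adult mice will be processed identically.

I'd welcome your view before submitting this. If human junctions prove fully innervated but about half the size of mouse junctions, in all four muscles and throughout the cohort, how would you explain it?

Let's start with what could make a human junction look small. Our donors are mostly older people with poor circulation, and our mice are young and healthy, so we have to consider ischaemia, diabetic neuropathy, disuse and age. To explain this result, they would have to halve junction size in every muscle and nearly every donor while leaving innervation intact. We would expect such damage to be patchy, varying with muscle and disease severity, and to leave some partly vacated endplates or sprouting terminals. We would also expect the youngest donors and the four without vascular disease to sit closer to the mice. Uniformly small, fully innervated junctions fit that poorly, especially in tissue from a margin chosen to be viable enough to heal. Disease could shift the values a little, but is unlikely to produce the gap.

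Could we have made the difference during preparation? Halving an area requires about 30% extra shrinkage in each direction, which is implausible for fresh muscle processed identically. Weaker antibody labelling in human tissue could shrink the apparent terminal, but would not also shrink the separately labelled receptor patch. We should measure junctions face on, so that foreshortening stays small.

So we would explain this as a real species difference: normal human junctions in these muscles are smaller than those of mice. Junction size need not follow body size, and human fibres are generally at least as wide as mouse fibres. It also fits established physiology, in which human terminals release relatively few quanta per impulse and deep postsynaptic folds, rich in sodium channels, amplify their effect. Our images would not test that compensation, so we would offer it as an interpretation. We can submit the plan as it stands, showing size against age, diagnosis and fibre diameter, and confining the conclusion to adult leg muscles.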